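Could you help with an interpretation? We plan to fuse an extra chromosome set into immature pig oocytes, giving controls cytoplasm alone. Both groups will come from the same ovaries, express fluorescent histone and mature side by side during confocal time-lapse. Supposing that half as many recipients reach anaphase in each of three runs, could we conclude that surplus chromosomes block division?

Your readout acts on living cells, and the groups may differ in how they bear it. A tool that leaves normal specimens looking fine can still change altered ones. In nematodes, certain fluorescent markers nearly erase a mutant's premature skin ridges, while marked normal worms give no warning.

Here the tool is filming, and I would suspect exaggeration instead, because added chromosomes appear to make immature mouse oocytes more vulnerable to imaging. That would mimic a block in all three runs.

Identical filming therefore can't support your conclusion. Leave half of each group unfilmed, with the same reporter and handling, especially if filmed controls mature poorly. Score polar bodies in all four groups simultaneously, verify segregation on spreads, and claim only the deficit that survives without imaging.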